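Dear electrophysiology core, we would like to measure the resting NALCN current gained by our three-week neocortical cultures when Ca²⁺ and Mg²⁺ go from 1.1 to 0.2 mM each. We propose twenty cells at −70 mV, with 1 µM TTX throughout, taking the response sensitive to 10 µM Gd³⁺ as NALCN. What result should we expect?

The usual concern, sodium channel window current shifting toward rest, is covered by your TTX. We would look instead at letting a drug's whole effect stand for one target, because any opposing action is silently deducted. High doses of ivermectin, given to silence engineered neurons in mice, promote waking on their own, and so could hide any extra sleep that silencing might cause.

Your Gd³⁺ probably has two opposing actions as well, blocking both inward NALCN current and an unidentified outward current recruited by low divalents. Expect only a few picoamperes net, understating NALCN by perhaps as much as threefold. You could end up dismissing a real contribution.

We suggest 50 ms steps from −100 to −50 mV in both solutions, with and without Gd³⁺. We would calculate the Gd³⁺-sensitive gain at each voltage, anchor at −100 mV, where the outward current seems smallest, and multiply by 0.7 to match the driving force at rest. That figure will be approximate, and the truth could be larger. Scaling assumes ohmic behaviour, whereas NALCN in cell lines can conduct less well when hyperpolarized.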